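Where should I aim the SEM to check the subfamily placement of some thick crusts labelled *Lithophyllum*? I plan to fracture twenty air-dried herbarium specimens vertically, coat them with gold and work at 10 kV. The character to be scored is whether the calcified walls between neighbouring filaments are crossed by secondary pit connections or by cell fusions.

People often fret about shrinkage in herbarium material, but the calcified walls that you're scoring keep their form on drying. Choosing one region to speak for a whole crust matters more, if the character reads differently from place to place. That can happen with primary crystallites in *Lithophyllum*, which may look granular in the perithallus and rhomboidal in the hypothallus. Labs disagree, so people scoring that shape should use the hypothallus and check the contrast themselves.

Your score, though, doesn't depend on the outline of any crystallite. You are distinguishing small, neat pits from broad openings between cells, and these are routinely read in the perithallus.

Use that tissue, as usual. Pick cleanly fractured areas at a few thousand times magnification, and examine several neighbouring filaments. In *Lithophyllum*, expect secondary pit connections, with fusions absent or rare.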